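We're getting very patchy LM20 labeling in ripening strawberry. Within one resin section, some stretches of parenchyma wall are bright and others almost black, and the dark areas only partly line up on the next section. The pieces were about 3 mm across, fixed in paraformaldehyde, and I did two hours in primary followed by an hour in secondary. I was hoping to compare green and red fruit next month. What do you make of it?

It's probably mostly uneven labeling, since real pectin differences should repeat on adjacent sections. Suspect bubbles, drying or wrinkles first. Dry sections flat onto coated slides, then keep them fully covered with antibody in a humid box. Your incubation times are fine.

Patches that do repeat could be poor fixation or infiltration, so try 1 mm pieces, gentle vacuum during fixation and longer resin steps. They could also be real loss of methyl esters during ripening.

To tell, label serial sections alternately with LM20 and LM19, and counterstain with Calcofluor. Patches that move suggest handling, while gaps in Calcofluor suggest damaged walls. Intact walls that are consistently dark with LM20 but bright with LM19 suggest real de-esterification.

Next month, compare green and red on the same slide, avoiding alkaline pretreatments, which destroy the LM20 epitope.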